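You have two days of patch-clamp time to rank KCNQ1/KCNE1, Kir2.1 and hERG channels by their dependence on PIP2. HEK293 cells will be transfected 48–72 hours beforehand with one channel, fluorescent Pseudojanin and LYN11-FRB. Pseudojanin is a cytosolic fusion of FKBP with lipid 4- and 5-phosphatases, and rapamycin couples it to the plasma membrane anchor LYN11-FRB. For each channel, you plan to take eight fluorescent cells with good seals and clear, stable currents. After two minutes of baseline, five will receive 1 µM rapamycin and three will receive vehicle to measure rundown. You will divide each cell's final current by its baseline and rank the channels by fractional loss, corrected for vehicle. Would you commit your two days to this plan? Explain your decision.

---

Each cell serves as its own control, which I like, provided its baseline represents an undisturbed channel. So what has happened to it before I patch? It has spent two or three days making active phosphatase. Rapamycin concentrates that enzyme at the membrane but does not switch it on, and a cytosolic enzyme can reach membrane lipids by diffusion. Resynthesis may keep up in dim cells, while bright ones could already be short of PIP2. Results on such resting depletion are mixed from lab to lab.

Would that affect all three channels equally? Probably not. A channel that binds PIP2 tightly, as I know Kir2.1 does, could retain most of its current, while a weaker binder could be largely silent. Then I come along and choose cells with clear, stable currents. For the tolerant channel, I accept almost any fluorescent cell. For the sensitive one, I pass over the silenced cells and keep those with the least phosphatase.

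Now I add rapamycin. The tolerant channel gets a strong depletion, and the sensitive one gets a weak depletion. Dividing by baseline erases whatever was lost beforehand, so the ranking could flatten or even reverse. Vehicle cells cannot reveal this, because they share the same history and selection. Every trace could look excellent.

My other worries are smaller. Rundown during recording is what the vehicle cells measure. Cells missing the anchor would fail to respond, but cotransfected plasmids usually travel together. Five treated cells are few, yet enough for large differences, and more would not cure a selection bias.

I cannot tell how much resting depletion these cells will have, so it remains a risk. But I am fairly sure this design could not detect it, and it acts on the very property I want to rank.

I would not commit the two days as planned. I will transfect phosphatase-dead Pseudojanin alongside and spend the first session comparing baseline current densities at matched fluorescence, counting every well-sealed cell, including those without current. If active and dead constructs look alike, I will proceed with rapamycin. If they differ, the ranking waits for lower or shorter expression.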